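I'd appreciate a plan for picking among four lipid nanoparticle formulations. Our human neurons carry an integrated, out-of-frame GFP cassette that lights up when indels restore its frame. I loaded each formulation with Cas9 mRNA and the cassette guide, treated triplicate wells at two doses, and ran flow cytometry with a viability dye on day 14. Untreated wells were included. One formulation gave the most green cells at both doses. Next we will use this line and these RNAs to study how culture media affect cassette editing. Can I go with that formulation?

Green cells arise in your assay when Cas9 mRNA is translated, the protein joins its guide, and repair of the resulting cut restores the GFP frame. Each one therefore records successful delivery of both editing components.

Fluorescence can mislead when particles carry GFP mRNA as a substitute for editing cargo, since formulations can change places once they must deliver a long transcript and a guide. Your particles already contained the RNAs you intend to use, and you tested them in the intended neurons. You can read the ranking as it stands and finish the selection normally.

1. Gate on live single cells, set the GFP threshold from the untreated wells, and apply that gate throughout.
2. Calculate the percentage of green cells in each well and subtract the untreated background. Use this percentage as your score, since intensity among positive cells mostly reflects cassette expression.
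3. Average the triplicates. At each dose, divide the leader's mean by each competitor's mean and look at the spread among wells. If the higher dose is near a plateau, the lower one will separate them better.
4. Check viability and cell recovery to make sure the leader is not costing you too many neurons.
5. Confirm its performance with a new particle batch and differentiation, which can be the first run of your media study. Should its advantage fall within batch variation, let toxicity and price decide.
6. Place the larger order, and run the study at a dose below the plateau so that changes in either direction remain visible.

Only some indels restore the frame, so describe your values as reporter activation, which undercounts total editing. Day 14 allows for the slow accumulation of neuronal indels. Provided the cells are healthy, go ahead with your leading formulation.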